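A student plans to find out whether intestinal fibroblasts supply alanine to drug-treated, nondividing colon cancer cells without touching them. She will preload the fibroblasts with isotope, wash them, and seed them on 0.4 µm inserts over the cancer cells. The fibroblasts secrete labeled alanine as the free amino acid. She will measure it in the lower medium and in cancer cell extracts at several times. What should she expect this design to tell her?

Small dissolved molecules diffuse through a 0.4 µm membrane, so insert data are a fair test of whether cells exchange them at a distance.

**1. When does a negative insert deserve a second format?**

It does when the cargo is lipid label. Dormant colorectal cancer cells can turn fluorescent in medium from labeled, lipid-laden neutrophils, yet show nothing across such an insert. That evidence is qualitative and covers a single pairing, and its cause is undetermined. In that setting, you test unfiltered conditioned medium, controlling for stray dye and debris, before ruling out transfer at a distance.

**2. Does that concern apply to her experiment?**

It does not. Her cargo is free alanine, which is far smaller than the pores and needs no carrier. Sampling the lower medium will also show directly that it has crossed.

**3. How should she proceed and read the result?**

She should use the inserts as designed, with her ordinary unlabeled and wash controls. If the cancer cells gain labeled alanine above those controls, she should conclude that the supply needs no contact.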